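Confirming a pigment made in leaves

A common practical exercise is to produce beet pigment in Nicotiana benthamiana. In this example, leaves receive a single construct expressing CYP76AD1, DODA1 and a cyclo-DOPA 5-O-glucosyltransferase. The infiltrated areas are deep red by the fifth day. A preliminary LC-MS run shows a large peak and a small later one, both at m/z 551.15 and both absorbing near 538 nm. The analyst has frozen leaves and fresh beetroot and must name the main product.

Begin by asking which enzyme attached the sugar. When this plant receives only CYP76AD1 and DODA1, the main betacyanin appears, on limited evidence, to be gomphrenin I, probably because a host enzyme glucosylates betanidin at position 6. That isomer shares betanin's mass and has nearly the same absorbance, so such leaves require retention comparisons with both standards.

Here the construct supplies a 5-O-glucosyltransferase, which sets the position of the glucose. Betanin is the expected product, and the ordinary comparison with beetroot is sufficient.

1. Grind frozen tissue from several infiltrated leaves, keeping each leaf separate. Prepare uninfiltrated tissue alongside them to reveal background signals.
2. Extract on ice with 50% methanol containing 1 mM ascorbic acid and 0.5% formic acid. Use 10 microliters per milligram, or 400 microliters for a 40 mg sample.
3. Extract a little beetroot in the same way. Centrifuge all extracts, and dilute the supernatants with water as needed to keep peaks sharp and on scale.
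4. Inject onto a C18 column and run 2–22% acetonitrile in 0.1% aqueous formic acid over 20 minutes. Check that the beetroot sample shows betanin separated from the smaller, later isobetanin peak.
5. Display absorbance at 538 nm and the ion trace at m/z 551.1. Treat a 389.1 signal that coelutes with 551.1 as a probable fragment formed by glucose loss.
6. Compare the leaf and beetroot retention times, then inject a mixture of the two. Corresponding peaks should merge without splitting, and they should be absent from uninfiltrated tissue.

When these checks agree, report the main product as betanin and the minor one as isobetanin. There is no need to prepare a gomphrenin I standard for this routine confirmation.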